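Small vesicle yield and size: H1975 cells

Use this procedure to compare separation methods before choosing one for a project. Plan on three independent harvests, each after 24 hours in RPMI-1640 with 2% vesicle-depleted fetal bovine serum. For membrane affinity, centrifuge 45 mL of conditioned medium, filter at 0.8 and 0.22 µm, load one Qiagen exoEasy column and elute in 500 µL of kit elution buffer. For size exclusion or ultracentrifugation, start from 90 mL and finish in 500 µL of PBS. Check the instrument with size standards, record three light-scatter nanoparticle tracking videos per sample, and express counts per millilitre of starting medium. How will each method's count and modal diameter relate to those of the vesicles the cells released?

I'll start with what scatters light, since tracking cannot identify vesicles. Roughly 20 million cells releasing 100 to 1,000 detectable vesicles each would give 2 to 20 billion per 45 mL. That volume also contains 0.9 mL of serum, which even after depletion could supply billions of lipoproteins and aggregates. Background can therefore rival signal, and each method retains a different share.

The affinity sample also contains elution buffer and anything the column sheds, which can add particles or promote aggregation. Roughly 10 billion particles per millilitre of eluate would add 5 billion, enough to change the ranking. I can't establish that level without a blank, and size standards won't reveal it.

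I also notice that 45 mL becomes 90 mL with binding buffer, requiring repeated loading of one column. Any saturation would lower recovery, which dividing by starting volume cannot correct.

I expect affinity to give a larger mode and possibly the highest count, without necessarily recovering the most vesicles. Size exclusion will include similarly sized lipoproteins, while ultracentrifugation will lose vesicles and aggregate some. All will miss many vesicles below roughly 70 nm, so none gives the true count or mode. Before choosing, I would run unconditioned medium through every method, measure elution buffer alone and a mock column eluate, test a half load, and compare counts with a vesicle marker such as CD63 or CD81.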